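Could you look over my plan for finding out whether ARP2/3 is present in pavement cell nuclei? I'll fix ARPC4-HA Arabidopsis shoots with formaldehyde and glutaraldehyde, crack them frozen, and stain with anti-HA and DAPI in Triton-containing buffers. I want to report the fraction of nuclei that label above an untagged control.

Begin with 20 minutes in freshly diluted 400 µM MBS, a crosslinker. Practical experience with your construct says that ARP2/3 will otherwise be lost in the detergent, its resistance to 1% Triton in microsomes notwithstanding, so blank nuclei would tell you little.

Keep 200 µM MBS in your one-hour aldehyde fixation, then wash, freeze-shatter and permeabilize with 0.1% Triton. This gives clear, granular staining that often includes nuclei. Add anti-actin to identify opened cells, and count nuclei only in those, imaging the untagged control at the same settings.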